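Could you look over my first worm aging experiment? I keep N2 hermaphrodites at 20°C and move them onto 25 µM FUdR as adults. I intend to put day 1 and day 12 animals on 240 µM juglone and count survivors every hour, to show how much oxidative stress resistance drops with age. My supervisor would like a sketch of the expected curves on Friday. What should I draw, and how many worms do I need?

Add more ages before you draw anything. Day 1 adults can be unusually sensitive to juglone, so your pair could suggest that aging makes worms tougher while missing a rise and subsequent fall.

Tentatively sketch day 3 lasting longest, day 12 next and day 1 dying first. Leave the time axis unnumbered. That order comes from a single lab, and results elsewhere are mixed, so check it in a pilot.

Stagger your cultures so that days 1, 3, 5, 8 and 12 reach the same fresh plates on one morning, noting hours since the last molt. You need twenty worms per age in each of at least three biological replicates. Express decline relative to your best-surviving age.

Alongside, run 2–4 mM paraquat with daily counts, and 37°C plates, where early adults should beat old ones. Redo the early juglone and heat groups without FUdR too. If only juglone reverses the order, limit your claim to that assay. Faster feeding might deliver more juglone, but this is untested, and early gains can also reflect real protection.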